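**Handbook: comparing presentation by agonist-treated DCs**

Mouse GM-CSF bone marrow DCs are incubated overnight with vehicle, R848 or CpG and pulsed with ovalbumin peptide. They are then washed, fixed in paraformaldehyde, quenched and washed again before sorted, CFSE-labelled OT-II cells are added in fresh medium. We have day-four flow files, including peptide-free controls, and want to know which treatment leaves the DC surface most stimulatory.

Live DCs cultured with TLR7 or TLR9 agonists can release nitric oxide and PGE2, masking stimulation unless both pathways are inhibited. These DCs were fixed and washed before meeting T cells. They cannot synthesise either mediator, and the earlier medium is gone, so compare proliferation directly without L-NMMA or indomethacin arms.

1. Gate on live, single CD4 cells, because fixed DCs and debris distort CFSE profiles.
2. Locate the undivided peak in the peptide-free controls, so that every treatment is scored against background.
3. Calculate the division index and live T cell count for each well, since the percentage of CFSE-low cells overstates how many precursors responded.
4. Divide each value by that for vehicle-treated, peptide-pulsed DCs from the same fixation batch, because fixation itself affects stimulatory capacity.
5. Rank the treatments across independent marrow preparations, since replicate wells capture only technical variation.
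6. Report the order as stimulation by the fixed DC surface, because this assay excludes secreted DC cytokines and does not measure adjuvant strength in animals.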